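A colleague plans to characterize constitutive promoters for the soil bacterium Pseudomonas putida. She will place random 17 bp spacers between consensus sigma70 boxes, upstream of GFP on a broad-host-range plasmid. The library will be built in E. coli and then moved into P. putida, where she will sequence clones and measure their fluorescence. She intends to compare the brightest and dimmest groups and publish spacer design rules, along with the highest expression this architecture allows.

She should build two control libraries beside the main one and follow all three through both hosts. One carries the same random pool without promoter boxes. The other keeps the boxes but has a suboptimal spacer, such as 15 bp.

In E. coli, with mVenus on p15A, her promoter design yields heavily skewed clones. Most carry the extended −10 motif, which chance would supply in about one in sixteen. Bright and dim clones are both enriched, so her planned comparison would miss the shared bias. Limited evidence points to selection during cloning, and the cause is unknown. The effect isn't established for her vector or for P. putida, but her library passes through E. coli first, and anything lost there never reaches the second host.

The plan needs these steps:

1. Assemble all three libraries in parallel, and transform matched DNA amounts into the same batch of competent cells.
2. Compare colony yields.
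3. Sequence clones from each library, picked without regard to brightness.
4. Compare motif frequencies, position by position, among the libraries and with chance.
5. Repeat the yield and sequence comparisons after transfer into P. putida.

If yield and composition match the controls, heavy selection is unlikely and her analysis can proceed. Skew in the promoterless library points to synthesis or cloning bias. Low yield alone calls for repeating the assembly. Skew confined to the near-optimal library means she should treat it as selected, even with plenty of colonies.

She shouldn't count on a weaker ribosome binding site to avoid this. Repressing transcription until measurement is worth trying but unproven, and is acceptable only if yield and composition approach the controls. If the library stays selected, she should base no design rule on a motif's abundance alone, and publish her best promoter as the strongest recovered in that construct, a lower bound on the true maximum.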